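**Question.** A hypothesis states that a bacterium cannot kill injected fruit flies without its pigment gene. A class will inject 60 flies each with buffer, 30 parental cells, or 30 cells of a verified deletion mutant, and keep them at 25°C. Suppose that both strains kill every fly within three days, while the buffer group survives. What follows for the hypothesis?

**Model answer.** The design uses one challenge that gives a maximal outcome, and such outcomes can persist despite considerable impairment. Bees, similarly, respond fully to a concentrated odour that they learnt poorly, probably because a weak memory suffices. Here a mildly attenuated mutant could match its parent, so excluding any contribution from the gene would require a dose that spares a few flies.

However, the hypothesis says that killing is impossible without the gene. Any concealed attenuation would leave untouched the fact that bacteria lacking it killed the flies, and the buffer group excludes injection injury. The single dose is therefore sufficient. Reject the hypothesis, and state that the gene is not required for killing after injection of 30 cells.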